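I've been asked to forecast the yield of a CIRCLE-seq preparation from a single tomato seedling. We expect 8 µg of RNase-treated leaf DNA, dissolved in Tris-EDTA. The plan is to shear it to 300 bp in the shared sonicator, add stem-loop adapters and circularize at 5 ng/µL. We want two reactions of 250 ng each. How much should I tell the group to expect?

It's tempting to scale down from the standard 25 µg and answer 80 ng. But that borrows an efficiency from somebody else's apparatus. Proportional scaling works only while the surviving fraction stays the same, and that fraction is especially unstable when each molecule must succeed twice.

Our fragments need an adapter at each end. If sonication spoils ends, which is plausible but unconfirmed, a threefold drop in ligation would become a ninefold drop in product. So 80 ng is a nominal estimate, and we might see just a few nanograms despite ideal fragment sizes. Either result would invite the conclusion that one seedling can never be enough.

That wouldn't follow, because the yield belongs partly to the fragmentation method. Enzymes can return about 7% with mouse DNA, which would mean 560 ng for us. That rests on sparse evidence, and I can't promise it for leaves.

I'll tell the group to expect a shortfall as planned, and propose an enzymatic pilot before we grow more tissue. I'll clean spare leaf DNA into EDTA-free buffer, time the digestion to give 300 bp, and make circles from 4 µg. Getting at least 250 ng would indicate that one seedling can cover both reactions.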